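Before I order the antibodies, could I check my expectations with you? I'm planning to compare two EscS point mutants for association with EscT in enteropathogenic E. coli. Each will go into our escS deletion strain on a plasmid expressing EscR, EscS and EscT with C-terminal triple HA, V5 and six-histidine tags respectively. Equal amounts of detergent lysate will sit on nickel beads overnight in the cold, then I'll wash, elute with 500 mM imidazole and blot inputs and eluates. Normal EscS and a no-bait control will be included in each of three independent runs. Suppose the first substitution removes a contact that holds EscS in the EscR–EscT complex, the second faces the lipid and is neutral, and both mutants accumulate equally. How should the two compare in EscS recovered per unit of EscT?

The nickel beads catch EscT by its histidines, and EscS comes along only if it stays in the complex through solubilisation, the overnight incubation and washing. So V5 divided by His in the eluate measures how well EscS is retained.

I do wonder about three tags on such tightly packed proteins. But they are short, terminal and identical in every construct, so they would have to wreck assembly or alter that particular contact to hide your difference. Wrecked assembly would show up as normal EscS failing to rise above the no-bait control, which you already run, and a modest shared penalty would leave the ranking intact. Equal accumulation also means that neither mutant is simply in shorter supply.

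I'd therefore expect the contact mutant to give clearly less EscS per unit of EscT, possibly approaching the no-bait background if that contact is essential, while the lipid-facing mutant should look like normal EscS. Express each ratio relative to normal EscS from the same run, and go ahead and order the antibodies.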